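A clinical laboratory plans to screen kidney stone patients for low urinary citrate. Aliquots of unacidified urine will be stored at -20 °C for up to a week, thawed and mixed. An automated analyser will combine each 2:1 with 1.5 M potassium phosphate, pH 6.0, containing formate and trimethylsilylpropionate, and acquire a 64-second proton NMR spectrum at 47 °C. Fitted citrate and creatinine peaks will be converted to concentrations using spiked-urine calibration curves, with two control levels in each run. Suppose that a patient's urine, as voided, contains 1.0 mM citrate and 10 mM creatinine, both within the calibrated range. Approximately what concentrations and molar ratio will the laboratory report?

The urine is frozen without acid, and such specimens often contain a sediment of calcium salts and urate on thawing. This raises the question of whether citrate or creatinine could be lost before measurement.

To matter, storage would have to destroy or trap an appreciable fraction of either compound. Both are chemically stable for a week at -20 °C, and freezing stops the bacterial growth that can consume citrate in unpreserved urine. Creatinine at 10 mM is far below its solubility limit. Citrate at 1 mM remains largely dissolved, either free or in soluble calcium and magnesium complexes, and only a small amount would be expected to adsorb to sediment. The aliquots are also thawed just once, then mixed, diluted and warmed. Any loss should be comparable to the ordinary assay imprecision of a few percent.

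Mixing 2:1 with buffer lowers the concentrations in the probe to two-thirds of their original values, but the spiked-urine calibrators undergo the same dilution and acquisition. Calibration therefore accounts for both dilution and any incomplete relaxation during the short measurement.

The laboratory will report approximately **1.0 mM citrate and 10 mM creatinine, a molar ratio of 0.10**, or 100 mmol of citrate per mole of creatinine.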